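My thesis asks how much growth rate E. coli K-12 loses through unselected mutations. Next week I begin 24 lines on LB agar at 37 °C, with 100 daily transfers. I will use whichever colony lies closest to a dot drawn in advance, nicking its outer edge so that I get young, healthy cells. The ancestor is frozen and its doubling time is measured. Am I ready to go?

Your dot makes the choice of colony fair, but nicking the edge a hundred times selects for fast growers and hides part of the loss you want to measure. The middle is no safer, because it yields slower lines that tolerate stress better.

Instead, scoop up the complete colony at 24 hours, avoiding its neighbors. Vortex it thoroughly in 1 mL of sterile phosphate-buffered saline, dilute as needed for single colonies, and streak straight away. Do this at every transfer, so that a cell's location no longer decides whether it becomes the founder.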